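Seeing nematode larvae mature on heat-killed bacteria, one might assume that they have food to spare. Yet a modest dilution can halt development, probably because heating has destroyed nutrients and the full ration only just meets their needs.

Stretched mouse muscle is similarly deceptive. In buffer with glucose and amino acids it switches on growth signals without detectably making more protein. Complete medium, possibly by supplying more nutrients, permits both. Visible fuel guarantees little in either case.

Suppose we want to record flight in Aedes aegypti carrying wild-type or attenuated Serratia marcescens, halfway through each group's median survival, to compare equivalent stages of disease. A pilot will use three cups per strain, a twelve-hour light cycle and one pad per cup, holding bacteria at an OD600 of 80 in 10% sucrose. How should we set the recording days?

The calendar assumes that one fuel-rich supply meets every need, and any shortfall will pass for disease. Like the ration and the buffer, the pad looks sufficient, but it offers no clean water. Recordings would come too early, especially for the mutant.

Water restriction shortens these lives unequally, so no fixed correction works. Allow provisionally for water to add three days with wild type and twelve with the mutant, although the reason is unestablished. Run the pilot with separate sterile water, changed daily, alongside matched cups without it, including sucrose controls in both. Confirm gut infection within 24 to 48 hours. Then schedule from the watered medians, and provide water in the flight experiment too.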